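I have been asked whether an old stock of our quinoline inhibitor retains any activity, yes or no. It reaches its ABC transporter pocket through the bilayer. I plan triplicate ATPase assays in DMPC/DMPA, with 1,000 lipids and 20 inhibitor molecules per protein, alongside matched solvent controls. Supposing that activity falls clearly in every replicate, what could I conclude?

The compound has a layer to get through, and such layers can withhold enough of a dose to make a good reagent look dead. DMPC/DMPA can require about thirty times more of this inhibitor than POPE/POPG does, possibly because entry is poor. A flat result is therefore quite likely, and wouldn't condemn the stock.

But I am asked about a clear fall. Poor access can only shrink inhibition, so it couldn't have produced one. Nor am I swamping the membrane, since the drug would be at most 2% of its molecules. And nobody wants a potency value.

On that result I would report that the stock still inhibits, state the lipids and dose, and finish without a second reconstitution.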